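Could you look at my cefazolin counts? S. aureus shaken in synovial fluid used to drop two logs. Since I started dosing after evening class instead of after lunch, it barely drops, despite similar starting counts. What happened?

Most likely your cultures are now older when you dose them, assuming you still inoculate at the same time. In shaken synovial fluid, S. aureus can go from microscopic aggregates at about 6 hours to visible clumps by about 9, and its growth slows. Cefazolin needs active cell wall synthesis, so killing can disappear even when counts look similar.

To check, inoculate two cultures from one starter, staggered to give your old and new intervals, and dose them together with fresh cefazolin. Clumping times vary between labs, so inspect both by eye and microscope first. Give both the same exposure, with counts at dosing and untreated controls. If only the younger one drops two logs, you have your answer. You can then keep evening dosing by inoculating correspondingly later, with a starter of consistent age. Both aggregate sizes occur in infected joints, so test both before generalising about cefazolin.

Also check whether you still harvest at the old time, because later dosing would then shorten exposure, which matters for cefazolin. If both cultures die well in the test, that or a deteriorated drug stock is the likely explanation. If neither does, run a broth MIC and check whether the fluid batch changed.

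Disperse the clumps the same way before every count, since one aggregate can give one colony and hide a much larger population.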